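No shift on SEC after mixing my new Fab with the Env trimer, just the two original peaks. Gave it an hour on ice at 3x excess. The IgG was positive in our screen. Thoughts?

My best bet is that the Fab binds too weakly to survive the column. An IgG can look strong in a screen through avidity, while its Fab falls off as SEC dilutes the complex and removes free Fab.

The quickest test is BLI or SPR with the same trimer batch captured through a tag, comparing the IgG, a Fab series from about 30 nM to 3 µM, and a known good Fab. I'd consider these causes, in order:

1. The Fab dissociates quickly or binds slowly. An hour on ice is short for some Env antibodies, and 3x per trimer is only one Fab per site. Try two to three Fabs per protomer, with trimer at 1 mg/mL or more, for two hours at room temperature or overnight at 4 °C. That helps slow binding, but won't rescue a fast off-rate on SEC.

2. The epitope isn't available on this trimer. Suspect this if the IgG also fails, especially if the screen used gp120, another strain or directly coated protein, which can expose V3 and other normally hidden sites. Test the screening antigen alongside, then switch to a matching strain or more open construct.

3. The Fab prep is inactive. This is likely if it fails even on the screening antigen at high concentration. Check reducing and nonreducing gels for overdigestion or missing chains, and remake it if needed.

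4. It bound, but the shift is too small to see. One Fab adds only 50 kDa, which barely moves a glycosylated trimer. If you kept the fractions, concentrate the trimer peak and run a gel first, looking for Fab near 50 kDa nonreduced or 25 kDa reduced.

If binding is real but short-lived and you want a structure, skip SEC and make negative-stain grids immediately after diluting the mix. Failing that, crosslink the formed complex with about 0.1% glutaraldehyde for five minutes in HEPES or PBS, quench with Tris, and then run the column.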